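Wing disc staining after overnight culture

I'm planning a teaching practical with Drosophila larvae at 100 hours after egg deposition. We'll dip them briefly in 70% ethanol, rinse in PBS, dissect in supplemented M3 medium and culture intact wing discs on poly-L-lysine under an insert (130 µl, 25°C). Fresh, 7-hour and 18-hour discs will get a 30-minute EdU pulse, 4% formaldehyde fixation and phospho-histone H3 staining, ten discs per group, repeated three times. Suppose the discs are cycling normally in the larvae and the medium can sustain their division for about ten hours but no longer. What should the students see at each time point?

Fresh discs should show many EdU-positive nuclei in S phase and fewer, scattered phospho-histone H3-positive mitotic cells. The 7-hour discs should still show both, perhaps somewhat reduced, while the 18-hour discs should show little or none of either.

Could earlier divisions leave the 18-hour discs looking positive? That would require the labels to accumulate, but EdU is present only for the final 30 minutes, and the histone mark is removed as cells leave mitosis. Both report activity around fixation, which for these discs comes about eight hours after division stops. Students should therefore see clear staining in fresh and 7-hour discs, and nearly blank discs at 18 hours.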